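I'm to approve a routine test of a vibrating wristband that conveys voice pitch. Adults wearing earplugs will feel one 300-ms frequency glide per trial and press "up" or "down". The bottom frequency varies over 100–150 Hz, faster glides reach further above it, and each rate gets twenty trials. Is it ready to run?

I notice that faster glides are also higher on average. If a measure depends on two quantities, a change in either gets attributed to whichever one we're studying. Yeast screens suffer from this: slow growers gain little volume before committing to division, and so seem to commit early despite normal timing.

In hearing, high sounds attract "up" answers despite roving, so steep falls can be mislabelled. I only suspect this for touch, but it would make us underrate the wristband.

I'll pilot first, checking whether higher bases help rises and hurt falls. Alongside that I'll try odd-one-out: a reference, then its copy and reversal in random order, all over one range. That should flatten any such slopes, and if it does, we'll switch.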